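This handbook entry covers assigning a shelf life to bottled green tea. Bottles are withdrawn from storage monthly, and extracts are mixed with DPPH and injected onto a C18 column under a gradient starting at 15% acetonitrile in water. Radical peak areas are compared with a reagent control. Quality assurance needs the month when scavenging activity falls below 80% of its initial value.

1. Before testing bottles, inject DPPH alone at 0.5–3 mM under the exact assay conditions. Aqueous gradients consume radical, which inflates apparent activity or erases the peak.
2. Plot the area ratio of radical (517 nm) to reduced DPPH (330 nm) against concentration, because it climbs while system losses dominate.
3. Exclude detector saturation, which can mimic a plateau.
4. Use one plateau concentration throughout storage testing, so that months are comparable. Treat 2.5 mM as provisional, because thresholds vary.
5. Recheck after changing column, gradient or injection volume, since each can alter the loss.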